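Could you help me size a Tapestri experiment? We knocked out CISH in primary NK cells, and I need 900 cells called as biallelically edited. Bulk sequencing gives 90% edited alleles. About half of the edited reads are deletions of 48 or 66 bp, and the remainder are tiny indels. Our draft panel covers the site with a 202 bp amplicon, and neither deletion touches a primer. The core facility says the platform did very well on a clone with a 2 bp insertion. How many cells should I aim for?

Plan for a reported editing rate near 45% until you have validated that amplicon. Droplet sequencing can miss many deletions longer than about 40 bp in short amplicons, even when both primers can bind. The suspected cause is poor recovery of the shortened products, which then fail typical filters of ten reads and a 20% allele fraction. The core's insertion clone does not test this.

1. Confirm your inputs from the bulk reads. Your edited fraction E is 0.90, and the share L of edited reads with deletions over 40 bp is 0.50.

2. Work out the product sizes. Yours are 154 and 136 bp, and I would distrust anything under roughly 170 bp. Since the panel is still a draft, try a longer amplicon whose reads still cover the cut, although that is an unproven remedy.

3. Set your expectation. If missed alleles are scored as unedited, you will see about E × (1 − L) = 45%. If they are excluded, you will see E × (1 − L) / (1 − E × L), or about 82%. Budget on the lower figure, as this choice matters most.

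4. Pilot both assays on the same cells. Compare allele-level rates and indel-length histograms, looking for a deficit confined to the long deletions. Check raw junction reads, per-cell depth, and uncalled cells. Scarce junction reads point toward library loss, whereas plentiful reads without calls point toward the software.

5. Divide 900 by the pilot's biallelic fraction and its genotyping rate. If those were 0.20 and 0.75, for instance, you would need 6,000 cells. Be cautious about zygosity, since a cell with a missed allele can receive the wrong genotype.

The evidence behind these cutoffs is narrow, and bulk PCR has biases too. If your pilot recovers the long deletions, you can abandon the discount.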